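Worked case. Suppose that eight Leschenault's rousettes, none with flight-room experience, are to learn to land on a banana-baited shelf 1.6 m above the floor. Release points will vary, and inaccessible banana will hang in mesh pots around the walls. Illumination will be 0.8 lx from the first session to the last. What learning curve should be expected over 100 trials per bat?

Odour might seem likely to inflate the scores, but the pots spread the smell around the room. Notice instead that the first attempt takes place with cues as sparse as those of the final test. Cues sufficient for following a remembered route can be insufficient for discovering it.

Naive Egyptian fruit bats, close relatives of these animals, may fail to learn a perch's position below 1 lx, yet can land there after learning in the light. They probably map the room by eye and later draw on memory. If Leschenault's rousettes do likewise, the curve will stay low, and a manageable task will be judged beyond them. For this species, that is only a suspicion.

To check it, start four bats as planned and four at about 28 lx. When each lit starter achieves 80% landings on two consecutive days, leave the shelf in place and retrain it to that standard at 0.8 lx. If darkness hinders learning in particular, these bats should pass while dim starters given equal practice lag. In that event, give every bat the lit stage first.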